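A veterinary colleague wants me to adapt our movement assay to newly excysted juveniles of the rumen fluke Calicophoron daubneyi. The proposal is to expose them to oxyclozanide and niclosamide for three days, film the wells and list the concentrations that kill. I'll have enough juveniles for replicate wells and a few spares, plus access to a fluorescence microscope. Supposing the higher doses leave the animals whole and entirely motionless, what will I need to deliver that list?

I'll need evidence of death that doesn't depend on movement. In cultured, newly excysted liver flukes (Fasciola hepatica, Italian strain), niclosamide stops all movement while most still stain alive after three days. I can't take that as a fact about rumen flukes, but if it carries over, my list would call doses lethal that leave most animals viable. So I'll build a stain into the first run.

The controls matter especially, because they will show whether the dyes work in this species. I need solvent-only wells and definitely dead flukes. Triclabendazole at 40 µM for 72 hours is the starting choice for susceptible liver flukes, but it is a poor drug against rumen flukes. I'll try heat-killing the spares instead.

As soon as the last film is taken, I'll wash the filmed animals three times in phosphate-buffered saline at 37°C. Next I'll add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in a volume of 60 µL per well. The plate gets 20 minutes at 37°C in the dark, and then I'll capture green and red images.

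Green reports enzyme activity and red reports damaged membranes. I'll score green alone as viable and red alone as dead, keeping mixed or faint animals in their own column. If the solvent group isn't green, the killed group isn't red or the colours are hard to call, I'll adjust the stain before calculating any survival figure.

With working controls, I can describe still, green juveniles as immobilised but viable on day three. Should my colleague ask about recovery, my first attempt would be to wash out the drug and keep culturing.

I'll deliver two tables. The films go into one headed motility inhibition. A concentration enters the killing table only if its red fraction exceeds the solvent control across replicate wells.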